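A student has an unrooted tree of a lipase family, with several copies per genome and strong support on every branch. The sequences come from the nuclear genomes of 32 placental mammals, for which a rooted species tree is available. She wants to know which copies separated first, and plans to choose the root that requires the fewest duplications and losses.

**1. When does rooting by reconciliation become unreliable?**

It suffers when horizontal transfer is common or the gene tree has appreciable error. Families with transfer call for a raised transfer cost or, in harder cases, minimal ancestor deviation rooting.

**2. Does either difficulty apply here?**

No. Horizontal transfer of ordinary nuclear genes among mammals is negligible, and her topology is well supported.

**3. How should she proceed?**

She should follow her plan, scoring each candidate root by duplications and losses, taking the minimum and reporting any ties. There is no transfer cost to tune.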